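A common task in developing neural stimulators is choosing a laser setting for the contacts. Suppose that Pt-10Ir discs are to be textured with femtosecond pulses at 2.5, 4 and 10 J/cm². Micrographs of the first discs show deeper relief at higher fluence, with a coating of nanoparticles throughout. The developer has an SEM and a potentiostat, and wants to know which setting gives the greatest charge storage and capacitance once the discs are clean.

Clean the discs with a CO₂-snow jet. Nanoparticles inflate early readings and then detach, but the customary remedy, sonication, removes useful texture too. Near 10 J/cm², one minute in ethanol can break away structures as large as 5–10 µm, depressing charge storage and capacitance. The remainder still looks intricate, and a plateau with longer sonication cannot rule out early damage. Snow gives similar stability and generally better performance, although it too removes pieces, up to 2–4 µm.

1. Fix each disc in place and point the nozzle at the laser spot, about 30° to the stage.

2. At 2.5 and 4 J/cm², texture a segment and then spray it. At 10 J/cm², also try spraying during lasing, which can perform better. This smooths one side of the pillars and costs about a sixth of the fluence, so measure the energy transmitted through the jet.

3. Image identical sites before and after spraying at about 1,000×, 5,000× and 20,000×. Measure lost features and adopt the mildest distance and duration that clear the particles. Simultaneous spraying requires separate comparison discs.

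4. Give at least three discs per condition, including uncleaned controls, 45 voltammetry cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

5. Reconstruct heights before and after cycling from SEM pairs tilted 0° and 15°. Root-mean-square height (Sq) and developed area ratio (Sdr, true area over projected area, minus one) should shift much less than in controls. Compare the deepest textures directly, because their reconstructions are unreliable. Gray patches may be dried saline.

6. Rank stable surfaces by ∫|I|dt over one cycle and by Randles-fit capacitance, each divided by geometric area. Impedance at 1 kHz discriminates poorly between cleaning methods.

This guidance rests on limited, short-term evidence for one alloy, so measure losses at each fluence. Gentler sonication and implanted durability remain untested.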